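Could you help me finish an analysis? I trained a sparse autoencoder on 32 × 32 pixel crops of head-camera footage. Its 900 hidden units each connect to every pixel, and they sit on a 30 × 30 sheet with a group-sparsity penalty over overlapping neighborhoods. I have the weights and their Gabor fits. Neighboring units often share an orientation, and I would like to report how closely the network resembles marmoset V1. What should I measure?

Most people would start by counting pinwheels on the sheet, but that assumes the sheet maps smoothly onto the image. Your penalty only groups units that are active together. Distant groups can therefore cover the same pixels at different orientations, just as in topographic ICA. I would proceed as follows.

Drop poor fits, then plot every remaining unit at its Gabor center, colored by orientation and unsmoothed. Let this picture carry your conclusion.

To quantify it, form four, five and then six equal orientation ranges. Bin each class's M centers into B equal cells, with B near M, and calculate D = Σ p log(pB), where p is each occupied cell's share. Rank D against 10,000 uniformly random sets of M points in the same region.

Ordinary or low values count against marmoset-like domains. High values could merely reflect crowded centers, so compare them with orientations shuffled among fixed positions. Check also that you can detect planted domains. Your autoencoder's outcome is still open, and pinwheels are worth counting only if it clusters in image coordinates.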